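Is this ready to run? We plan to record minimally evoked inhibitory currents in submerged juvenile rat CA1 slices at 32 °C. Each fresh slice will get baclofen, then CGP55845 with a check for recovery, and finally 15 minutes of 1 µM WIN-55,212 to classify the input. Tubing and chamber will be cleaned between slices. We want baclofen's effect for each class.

Rundown could masquerade as a baclofen effect, but your recovery check addresses that. What catches my eye is a lengthy application of a fat-soluble compound within a series of tests. Such compounds wash out poorly, probably because they collect in tissue, and they can distort whatever is measured afterwards. When WIN has to precede baclofen, that is the reason for limiting it to a 2-minute pulse under fast perfusion and waiting for recovery.

The harm, though, requires a later measurement on the exposed tissue, and you have none. Your baclofen data are complete before WIN arrives, and the next recording starts with a new slice.

Go ahead as written. Apply WIN for the full 15 minutes, compare the final averaged responses with those just before it, assign the class, and discard the slice.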